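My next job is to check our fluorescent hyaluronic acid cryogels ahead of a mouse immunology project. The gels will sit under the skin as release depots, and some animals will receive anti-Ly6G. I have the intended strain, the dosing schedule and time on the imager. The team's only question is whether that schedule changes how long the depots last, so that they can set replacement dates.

My first thought is that depletion leaves some neutrophils inside these gels even when the blood looks nearly empty. That matters when someone takes an unchanged degradation curve to mean that neutrophils are unnecessary, or that another cell must be responsible. A claim like that would need implant counts and tests of function.

But the team is asking what the dosing schedule does to depot lifetime. Comparing treated and control mice measures exactly that, whichever cells break down the gel. Any neutrophils that survive are simply part of the condition we will be using. Oxidase-deficient mice and marrow transplants would not help us set the dates.

I'll randomize matched animals to anti-Ly6G or isotype antibody on the intended schedule, implant gels from one batch, and normalize each gel's fluorescence to day 3. Then I'll compare the times to half signal and give the difference with its confidence interval. I'm booking the ordinary two-group experiment and will set the replacement dates from those curves.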